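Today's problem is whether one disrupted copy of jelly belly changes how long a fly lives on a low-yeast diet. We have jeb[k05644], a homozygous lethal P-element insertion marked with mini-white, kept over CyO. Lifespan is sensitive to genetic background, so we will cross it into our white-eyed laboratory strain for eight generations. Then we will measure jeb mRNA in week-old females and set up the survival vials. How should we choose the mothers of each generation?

Most of you would pick the reddest virgins and check at the end that homozygotes still die. With this stock, that can lose the allele. It carries a second insertion, and once the two separate, the orange flies have the jeb allele and the red derivative has the other one. Both lines are homozygous lethal, so your check passes either way.

Why did the stock look uniform? Mini-white pigment depends on position and copy number, and a dark insertion hides a pale one. The balancer held them together, but in your unbalanced females they recombine. Pooling everything with colour just gives you a mixture.

First, set up three PCRs: a junction reaction with one primer in the element and one in jeb, a reaction inside the element, and a genomic control. Include the original stock and the recipient strain.

Second, compare eyes in every generation, using flies of one age and sex.

Third, and this matters most, found a separate line from every shade, including the faintest. Let the founders breed, then genotype them.

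Fourth, choose by the junction band. An internal band without it means an insertion somewhere else.

Fifth, because a junction-positive fly may still have both elements, keep crossing until carriers give just one pigmented shade, and genotype again.

Sixth, measure mRNA and lifespan in heterozygotes against wild-type siblings, keeping the other insertion as an extra control. Don't expect that control to look normal. It can have about a third more jeb mRNA, for unknown reasons. True heterozygotes may be down by only a quarter, and since ΔΔCt = −log2(ratio), that is about 0.4 cycles. Plan on about six biological replicates.

All this rests on one stock, so in yours let PCR decide whether pale is right. Tightly linked or similarly coloured insertions can escape your eye, and excluding those takes mapping or a copy-number measurement.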